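# Coexpressed BK β subunits: the injected ratio is not the channel ratio

## β3a falls short when β2 is present

A subunit that expresses well alone can contribute far less than its injected share when coexpressed with another that occupies the same sites. In Xenopus oocytes expressing the BK potassium channel α subunit mSlo1, sufficient mouse β3a fills nearly all four β sites per channel. It produces a slow tail current on repolarization, which β2 does not. With human β2 present, however, a fourfold excess of β3a cRNA gives only about half the β3a-alone tail amplitude. Per unit of cRNA, β2 has roughly a sixfold advantage. Equimolar mixes appear to behave like β2 alone.

Assembly models that treat injected ratios as subunit ratios therefore start from the wrong composition, and their fits can fail to converge.

One possible reason for the bias is limited translation of β3a, although β2 may instead assemble with α more readily. The approach below applies either way.

## Add excess β3a and fit the effective ratio

A workable design holds β2:α at 1:1 by weight and uses β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with the same cRNA stocks and oocyte batch. This gives clear β3a tails, but it offsets the bias without removing it.

To compare assembly models, such as random mixing versus segregation into separate channels, convert the injected amounts into an effective β2 fraction:

p = sQ2/(sQ2 + Q3)

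Here Q2 and Q3 are the injected β2 and β3a amounts, and s is the β2 advantage. Fit each model to all ratios together with one shared s, using the time course over which trypsin removes inactivation in inside-out patches. Take the digestion time constants from each subunit expressed alone; β2 is digested about sevenfold more slowly.

To gauge the bias, compare the slow tail before trypsin from a 1:1 mix with that from the same saturating β3a dose alone, normalizing each to the outward current after complete digestion. Unbiased incorporation predicts about half the β3a-alone tail or more, so much less indicates bias.

## Beyond these conditions

Tagged human β2 also outnumbers human β3a in channels purified from HEK293F cells given equal plasmid amounts, and the bias there may vary with the transfection ratio. A single shared factor isn't established outside the oocyte range above, nor is it established whether other subunit pairs are biased. Expressing β3a as the only β subunit needs no such correction.

When coexpressing human β2 and mouse β3a in oocytes, expect β3a to be underrepresented. Inject it in 4- to 24-fold excess, and fit the effective ratio before drawing conclusions about assembly.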